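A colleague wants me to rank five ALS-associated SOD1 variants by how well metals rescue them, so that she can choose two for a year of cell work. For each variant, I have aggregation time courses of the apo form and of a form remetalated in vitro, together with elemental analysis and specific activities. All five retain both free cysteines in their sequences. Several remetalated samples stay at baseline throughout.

Most people would confirm loading and activity, then sort by the change in lag time. That could end up ranking damage from remetalation. Copper can irreversibly oxidize cysteines in a fully loaded, active enzyme, and such material may resist conditions that aggregate its cell-metalated counterpart.

Before sorting anything, I want each variant as it came out of the cells, with its occupancy measured. I will treat all three forms, at 0.5 mg/ml, with fresh 3 mM maleimide-PEG (5 kDa) in 1% SDS for three hours at pH 7 and 37 °C. Fewer gel shifts than in the as-isolated lane indicate lost thiols, which I will follow up by intact mass and by relabeling after reduction and desalting.

Then I will test each remetalated variant where its as-isolated form aggregates, and strip it again to see whether aggregation returns. A rescue score counts only with preserved thiols and reversible inhibition. Otherwise, she gets a ranking from as-isolated versus apo samples, annotated with occupancy. Oxidation is not a proven cause of the block, but these checks cost far less than her year.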